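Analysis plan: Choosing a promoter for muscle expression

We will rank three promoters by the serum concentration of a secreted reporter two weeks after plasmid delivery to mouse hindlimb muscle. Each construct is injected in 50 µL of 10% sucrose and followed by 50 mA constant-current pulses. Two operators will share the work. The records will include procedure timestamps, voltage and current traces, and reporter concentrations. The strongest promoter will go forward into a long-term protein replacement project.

The ranking is interpretable only if delivery is comparable, so every muscle will be pulsed immediately after injection. Matching the current setting is insufficient. Sucrose increases the field by reducing conductance, an effect that fades substantially in a minute and is gone in about five. A minute of hesitation could halve expression and make a good promoter look weak.

1. We will obtain each muscle's baseline conductance, G_baseline = I/V, with the treatment electrodes and pulse settings.

2. The stimulator will be armed beforehand, with about twice the baseline voltage available. For example, a baseline requirement of 50 V calls for about 100 V.

3. Electrodes will be mounted on the needle. Operators will inject, center them in the bolus and pulse at once, recording the interval in seconds. Constructs will be randomized within operator.

4. From the traces we will calculate G_pulse using delivered current, then estimate relative field as G_baseline/G_pulse. This is approximate because electrode interfaces contribute to the reading. Saline-injected muscle will not serve as the baseline, since saline raises conductance.

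5. Ratios at or below 1 will be treated as no gain and prompt a check of timing, placement and leakage. These deliveries, and any late ones, will be flagged before reporter values are seen. Detectable reporter will not clear a flag, because late pulses still transfect far better than injection alone.

6. We will compare log reporter concentrations across promoters, adjusting for operator, both with and without flagged animals. Delays and field ratios will be reported by group. A winner that changes between analyses will be considered unresolved.

The evidence for the recovery rate is narrow, and volume, perfusion and geometry may alter it. Before the main experiment, we will therefore measure conductance and expression from one construct at zero, one and five minutes in separate muscles. If some delay proves unavoidable, it will be identical across groups, and current will be chosen from the conductance at that delay.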